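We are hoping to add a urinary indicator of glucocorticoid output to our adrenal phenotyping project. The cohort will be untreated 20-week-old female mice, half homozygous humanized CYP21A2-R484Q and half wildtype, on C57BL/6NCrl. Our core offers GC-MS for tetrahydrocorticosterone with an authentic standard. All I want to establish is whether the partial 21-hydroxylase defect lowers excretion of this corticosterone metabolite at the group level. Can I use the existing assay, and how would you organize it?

Yes, the existing assay suits your question. Its weakness appears in male mice, whose urine can lack detectable tetrahydrocorticosterone even when they are wildtype. Studies that need to separate genotypes in both sexes therefore lead with a progesterone metabolite, a tetrahydroprogesterone with three more hydroxyl groups. Your cohort is entirely female, and tetrahydrocorticosterone does distinguish genotypes in females of this line and age. It also addresses glucocorticoid output, which the progesterone metabolite does not measure.

Accustom the mice to metabolic cages, then collect each animal's urine for 24 hours, with both genotypes represented on every collection day. Record the volumes and freeze the samples at −80 °C. Ask the core to process them in mixed order, confirm the peak against its standard and run its normal recovery controls.

Multiply each concentration by the urine volume to obtain daily excretion, and compare the mutant group with the wildtype group. Report a group difference, as no diagnostic cutoff is established. Go ahead and book the tetrahydrocorticosterone assay.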